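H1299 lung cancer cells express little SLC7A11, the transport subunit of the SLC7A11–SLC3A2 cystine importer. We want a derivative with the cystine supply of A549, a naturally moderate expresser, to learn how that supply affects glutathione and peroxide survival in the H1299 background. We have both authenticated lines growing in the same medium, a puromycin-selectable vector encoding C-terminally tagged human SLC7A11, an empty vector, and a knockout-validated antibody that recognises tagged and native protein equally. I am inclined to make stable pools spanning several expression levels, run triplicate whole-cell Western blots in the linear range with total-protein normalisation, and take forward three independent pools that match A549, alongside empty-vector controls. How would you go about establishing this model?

The quantity to be matched is cystine supply, so I need to know whether equal SLC7A11 bands would imply equal import. The blot itself seems sound. Knockout validation, equal recognition of both forms and linear-range normalisation leave little room for a false match in abundance. Integration and selection effects also seem minor, since independent pools average over many insertion sites and the empty-vector cells experience puromycin too.

A whole-cell lysate, however, counts protein in the endoplasmic reticulum and endosomes along with protein at the surface. SLC7A11 needs SLC3A2 to reach the plasma membrane, and it competes for that partner with other light chains, including LAT1. The vector supplies no additional SLC3A2, and the tag might also affect trafficking. If, for illustration, 80% of the protein reached the surface in A549 but only 30% did in H1299, identical bands would conceal a nearly threefold difference in transport capacity. Unchanged glutathione or peroxide survival could then be read as indifference to a supply that the cells never received.

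Would matching surface protein solve this? It would do so only partly, because the transporter exchanges internal glutamate for external cystine. Shared medium equalises the starting conditions outside, but the two lines need not hold the same glutamate concentration inside. Nor could I match on glutathione, since that is an outcome of the study and also depends on synthesis and consumption. Import has to be measured directly.

My choice would be to make the range of pools as proposed, then select three by their initial rate of labelled cystine uptake, measured beside A549 and empty-vector cells at the medium's cystine concentration and normalised to cell protein. I would subtract uptake remaining with an inhibitor such as erastin to isolate this transporter's contribution. The Western blots then become supporting evidence. Abundance and uptake might turn out to agree, but I am confident that the risk of a mismatch is too large to select on bands alone.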